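Imaging a fluorescent lamin is meant to tell you whether it joins the meshwork lining the nucleus. But many lamins also carry a lipid anchor, which can hold a poorly assembling mutant in just the right place. You could photograph thousands of cells and miss the defect. Repetition cannot separate two ways of producing the same picture.

Now consider a question about sample size.

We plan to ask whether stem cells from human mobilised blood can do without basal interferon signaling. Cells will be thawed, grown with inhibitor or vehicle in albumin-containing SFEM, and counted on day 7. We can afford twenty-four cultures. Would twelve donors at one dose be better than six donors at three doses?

Both designs measure only the final yield, which a backup could preserve. Think of basal signaling as lamin assembly, and of cytokines in the well as the anchor. More donors might just make you more confident in an underestimate.

We know that in mouse cultures albumin-containing medium fosters differentiation and inflammatory cytokines. It can conceal this dependence, probably by compensation, and escalating the dose may not help. For human cells that is only a suspicion, so spend your cultures on settling it. First confirm that a polyvinyl alcohol medium sustains your cells with low cytokines, and find a dose there. Then spend the remaining cultures in sets of four per donor, vehicle and inhibitor in both media. Calculate the log ratio of treated to control counts, and test within donors whether it is lower in polyvinyl alcohol.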